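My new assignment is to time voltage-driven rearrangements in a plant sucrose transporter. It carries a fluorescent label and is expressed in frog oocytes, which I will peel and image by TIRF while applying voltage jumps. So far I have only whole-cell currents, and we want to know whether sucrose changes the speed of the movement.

The membrane I image would seal to bare glass and charge slowly, mimicking a sluggish transporter. Albumin would reduce adhesion without opening much of a current path. I need a hydrated, conductive spacer within TIRF's roughly 100 nm reach, and polyethylenimine provides one despite being cationic. I will treat clean glass with the 750 kDa polymer, about 8.6 mg/mL in saline for 30 minutes, then rinse and keep it wet. Since clamp speed is not guaranteed, I will use di-8-ANEPPS to verify that the underside charges several times faster than the transporter moves.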